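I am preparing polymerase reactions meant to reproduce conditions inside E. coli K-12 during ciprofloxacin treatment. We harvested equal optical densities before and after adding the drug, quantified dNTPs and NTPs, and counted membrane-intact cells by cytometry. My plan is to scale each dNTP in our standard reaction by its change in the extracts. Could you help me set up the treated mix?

Base the mix on dNTPs per intact cell, allowing for cell volume, since ciprofloxacin causes filamentation. Dead cells contribute turbidity after losing nucleotides, so your scaling could build in a false shortage. Dividing by summed NTPs is safe only when they follow intact cell number, as any increase depresses the ratios.

Ciprofloxacin slows DNA synthesis without targeting ribonucleotide reductase, so anticipate leftover dNTPs, possibly pyrimidines. Published patterns conflict, so verify each of the four at a gentle dose, then scale each by its own treated-to-control concentration ratio.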